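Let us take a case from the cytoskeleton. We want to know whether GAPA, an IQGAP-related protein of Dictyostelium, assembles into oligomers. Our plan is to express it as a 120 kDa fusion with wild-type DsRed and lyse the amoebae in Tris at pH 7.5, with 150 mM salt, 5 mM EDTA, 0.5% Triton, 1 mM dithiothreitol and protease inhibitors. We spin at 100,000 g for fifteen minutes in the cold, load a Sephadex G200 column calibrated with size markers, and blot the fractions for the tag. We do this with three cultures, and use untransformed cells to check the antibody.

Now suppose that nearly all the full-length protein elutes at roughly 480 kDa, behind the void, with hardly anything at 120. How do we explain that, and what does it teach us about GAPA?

We notice first that 480 is four times 120, which suggests a tetramer. But the column measures the whole fusion, so we must ask which part holds the four copies together. Could it be the tag? Wild-type DsRed is an obligate tetramer, with subunits that stay tightly associated even at low concentration. Nothing in our buffer would separate them, since it readily withstands physiological salt, EDTA, mild detergent and dithiothreitol.

Now we can work out what we would see if GAPA had no tendency to associate at all. DsRed would gather four fusions into a particle of about 480 kDa and leave hardly any monomer, which is just what we found. Elution behind the void argues against large aggregates, our three cultures show reproducibility, and the untransformed cells show that the antibody is specific. None of these tells us what joins the subunits. An elongated shape or bound partners could also affect the apparent size, but we need neither to explain the peak.

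To ask about GAPA itself, we would repeat the experiment with a small epitope or a truly monomeric fluorescent tag, or follow the native protein with its own antibody. If it still ran large, we could test whether two differently tagged copies precipitate together.

The 480 kDa species is most simply explained as a tetramer assembled by DsRed, and it leaves us not knowing whether GAPA oligomerises on its own.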